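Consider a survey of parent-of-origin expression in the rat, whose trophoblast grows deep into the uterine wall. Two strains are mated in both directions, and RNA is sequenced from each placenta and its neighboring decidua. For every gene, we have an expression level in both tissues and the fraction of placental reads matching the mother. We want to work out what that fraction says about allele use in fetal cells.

Let maternal cells supply a fraction f of a gene's transcripts, and let fetal cells use the maternal allele with share p. The observed maternal share is M = f + (1 − f)p. For a biallelic gene, M = (1 + f)/2, so the bias between reciprocal crosses, 2M − 1, equals f.

If the stray cells resemble average decidua, f is approximately c × r, where c is overall contamination and r is decidual expression divided by placental expression. Fit c on biallelic genes and subtract c × r.

However, the cells actually carried over border the trophoblast and have their own expression ratio, s. Subtraction leaves c × (s − r). This vanishes for ordinary genes, restoring genome-wide balance, but stays large for border genes diluted in the reference. Supposing c = 0.06, s = 11 and r = 1, a biallelic gene retains a bias of 0.6 with no decidual enrichment.

Because neither tissue measures s, these data cannot determine p. Locate the transcripts in situ, and measure p in genotype-verified fetal cells before calling a maternal candidate imprinted.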